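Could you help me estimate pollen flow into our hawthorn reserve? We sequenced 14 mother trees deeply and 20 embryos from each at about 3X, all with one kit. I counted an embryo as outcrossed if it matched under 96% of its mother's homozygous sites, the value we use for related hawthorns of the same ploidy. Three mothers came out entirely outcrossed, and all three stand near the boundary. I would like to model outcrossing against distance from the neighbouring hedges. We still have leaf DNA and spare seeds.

A model fitted now could credit the hedges with fathering seeds that are clones. Some genotypes mismatch their own DNA at low coverage badly enough to look outcrossed, even when ploidy and kit match their relatives'. Those three families would drive your slope, so settle them first.

Prepare one to three fresh libraries from every mother's DNA and sequence them at 3X, with known clonal and sexual controls. Downsampling her deep reads would miss variation between libraries. Score each library against her deep genotype, separately at homozygous and heterozygous sites, and plot the scores by tree.

Keep the shared cutoff where replicates agree with the pool. For any low group, set separate cutoffs at the fifth percentile of its controls, checking for a coverage effect. Embryos scoring like their mother's replicates show no evidence of a father, even below 96%. Those failing both recalibrated cutoffs are likely outcrossed.

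Leave the three families unclassified meanwhile. A few replicates give only a rough cutoff, so check spare seeds by flow cytometry of embryo and endosperm. Then fit your distance model.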